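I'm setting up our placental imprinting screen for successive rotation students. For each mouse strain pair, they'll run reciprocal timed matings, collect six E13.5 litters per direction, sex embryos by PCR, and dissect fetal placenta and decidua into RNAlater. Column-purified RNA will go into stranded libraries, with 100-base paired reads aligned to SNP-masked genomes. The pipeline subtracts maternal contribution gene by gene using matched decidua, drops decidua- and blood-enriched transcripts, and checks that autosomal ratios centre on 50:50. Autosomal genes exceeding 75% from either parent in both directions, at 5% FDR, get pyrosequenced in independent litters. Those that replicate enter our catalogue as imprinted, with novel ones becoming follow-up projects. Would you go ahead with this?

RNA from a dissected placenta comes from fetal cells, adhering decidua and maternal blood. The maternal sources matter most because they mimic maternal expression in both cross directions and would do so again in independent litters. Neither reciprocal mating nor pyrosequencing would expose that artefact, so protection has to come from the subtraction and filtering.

Both steps assume that the maternal cells left on the placenta resemble the references. Do they? The cells that cling are those touching invasive trophoblast, and they probably express specialised genes. This thin layer is diluted in bulk decidua, so its transcripts could pass the filters and be undercorrected. A biallelic gene reads 75% maternal once the mother's cells supply half its transcripts, which a few cells can do if fetal expression is low. A handful of such genes would leave the overall ratio at 50:50, yet could dominate the novel hits.

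The screen can go ahead with one change. Novel maternal hits should be recorded as unresolved, and catalogued as imprinted or assigned as projects only if the bias persists in cultured trophoblast of verified fetal genotype from both cross directions. Replicated paternal hits can stand, because maternal cells cannot supply paternal alleles.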